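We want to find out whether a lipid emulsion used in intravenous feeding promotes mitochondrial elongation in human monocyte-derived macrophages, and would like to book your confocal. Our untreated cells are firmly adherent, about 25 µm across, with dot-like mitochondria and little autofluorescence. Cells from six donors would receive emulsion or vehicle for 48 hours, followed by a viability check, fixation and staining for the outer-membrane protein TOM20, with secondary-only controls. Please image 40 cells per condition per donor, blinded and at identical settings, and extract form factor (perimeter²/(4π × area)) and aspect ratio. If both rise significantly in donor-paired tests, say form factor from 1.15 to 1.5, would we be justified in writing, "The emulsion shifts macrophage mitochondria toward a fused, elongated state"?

The sentence requires that the emulsion cause the measured change, that each segmented object represent one mitochondrion, and that longer objects be internally continuous. Vehicle controls, blinding and donor pairing support the first requirement, while the viability and secondary-only checks address gross toxicity and nonspecific secondary staining.

The other two depend on what a TOM20 outline represents. A confocal resolves roughly 250 nm laterally and 600 nm or more axially, so separate mitochondria lying closer than this merge into one object. Two ideal touching circles have twice the perimeter and twice the area of one, giving a form factor of two. Blurring lowers that value, but short chains of unchanged dots could still move the mean from 1.15 to 1.5. Aspect ratio would rise for the same reason, so it offers no independent confirmation.

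This matters if treatment changes how mitochondria are packed, and here there is good reason to expect that. Macrophages take up emulsified lipid and store it in droplets. After 48 hours, these could occupy much of the cytoplasm, pressing mitochondria into rows and arcs between them. The droplets would be unstained, and the rows would resemble tubules. Identical settings and six donors would reproduce this effect faithfully.

A droplet stain could reveal crowding, but crowded mitochondria might also be fused. Separating the two requires a test of continuity. A matrix-targeted photoactivatable protein, activated at one spot, spreads within seconds along a continuous mitochondrion but stops at the boundary between touching ones.

The proposed result alone would therefore support only "The emulsion increases the form factor and aspect ratio of TOM20-positive objects." The confocal booking should include live matrix photoactivation in treated and vehicle cells, with "fused, elongated" used only if the signal spreads over longer distances after treatment.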